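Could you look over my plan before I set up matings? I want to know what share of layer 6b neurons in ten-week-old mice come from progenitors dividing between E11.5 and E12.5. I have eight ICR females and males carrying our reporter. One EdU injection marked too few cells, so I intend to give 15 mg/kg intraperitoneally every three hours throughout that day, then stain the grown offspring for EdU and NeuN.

Set the schedule by pup survival first. At this stage, even four-hour spacing can cost nearly every pup through stillbirth or abandonment, although it is workable a day earlier. Give four 15 mg/kg injections instead, at noon on E11.5, 18:00, midnight and 06:00, counting noon on the plug day as E0.5. Expect viable pups with roughly five times the labeling of one pulse, and check that against a single-injection litter at birth. Survival on this schedule is not well quantified, so follow pilot litters through nursing before committing the remaining females.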